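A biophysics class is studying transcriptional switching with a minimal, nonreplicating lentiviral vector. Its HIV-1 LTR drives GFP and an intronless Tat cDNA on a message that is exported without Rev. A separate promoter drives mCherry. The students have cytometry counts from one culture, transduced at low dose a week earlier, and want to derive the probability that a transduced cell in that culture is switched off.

First locate the constitutive cassette relative to any tat/rev intron. Inside one, it can drain Tat and Rev and imitate latency, warranting downstream placement despite losing Nef. Findings conflict, so such vectors need tat/rev RNA checked against their parent.

This circuit uses intronless Tat and needs no Rev, so ordinary counting applies. If each of n red cells is independently off with probability q, the red-only count k is binomial. Hence q is estimated by k/n, with standard error √[q(1 − q)/n].

Report total infection too, because q falls with dose and any later construct comparison must match it.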